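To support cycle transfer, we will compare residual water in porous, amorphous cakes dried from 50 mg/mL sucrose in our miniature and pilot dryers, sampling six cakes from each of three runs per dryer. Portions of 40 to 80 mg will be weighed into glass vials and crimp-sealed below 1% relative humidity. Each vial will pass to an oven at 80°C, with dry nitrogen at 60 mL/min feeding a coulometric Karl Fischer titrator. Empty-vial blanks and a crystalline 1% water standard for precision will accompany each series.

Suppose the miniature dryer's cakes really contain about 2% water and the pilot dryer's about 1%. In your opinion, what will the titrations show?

The main thing I would weigh is whether 80°C gets the water out, since diffusion through sugar glass is slow. Your cakes, though, are about 97% pore space, with walls roughly a micrometre thick. Even with a rough diffusion coefficient of 10⁻¹⁴ m²/s, water crosses that distance in minutes, and the nitrogen continually removes it.

The oven is above the glass transition of sucrose at these water contents, roughly 50 to 65°C, so the cakes may soften and shrink, lengthening the diffusion path. However, they lose water as they warm, which raises the transition, and any crystallization expels water. To erase your difference, the wetter cakes would have to retain half their water while the drier ones released everything. A small tail in the release curve is much more likely.

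Background water is also manageable. Your portions hold 400 to 800 µg at 1% and 800 to 1,600 µg at 2%, whereas a vial of air at 1% relative humidity holds only a few micrograms at most. Blank variation of even tens of micrograms would leave the difference clear.

I expect the titrations to show close to 2% for the miniature dryer and 1% for the pilot dryer, clearly resolving the roughly twofold difference. Let each titration run until the drift returns to baseline, and run the crystalline standard at its certified temperature, since it may need more heat than your cakes.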